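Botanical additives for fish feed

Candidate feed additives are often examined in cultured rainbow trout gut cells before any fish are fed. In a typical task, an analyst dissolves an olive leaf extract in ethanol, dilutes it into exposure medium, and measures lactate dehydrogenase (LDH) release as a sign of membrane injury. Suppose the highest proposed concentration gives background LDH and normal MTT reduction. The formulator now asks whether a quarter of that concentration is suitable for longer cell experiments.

Measure leakage at the concentration that will be used, within a twofold series running from the highest proposed dose to about eightfold below the lowest. A clean result at the top is insufficient because injurious constituents may precipitate there, leaving intermediate doses as the most damaging. Early MTT readings can miss this injury.

Prepare the series in ethanol and deliver equal volumes into medium. At every intended exposure time, express release as 100 × (treated − vehicle) / (fully lysed − vehicle). Work upward and stop at the first dose over the limit, conventionally 10%. Only tested doses beneath it are acceptable, however healthy higher ones appear.

Assess solubility in the same medium, without cells, at the culture temperature. Read absorbance (370 nm for flavonoids) before and after a short, low-speed spin. If 100 × (before − after) / before increases with dose, material is precipitating. Add extract to lysate as well, to detect suppression of the assay.

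This behaviour has little documentation, and its mechanism is unconfirmed. Each extract and cell type needs its own curve.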